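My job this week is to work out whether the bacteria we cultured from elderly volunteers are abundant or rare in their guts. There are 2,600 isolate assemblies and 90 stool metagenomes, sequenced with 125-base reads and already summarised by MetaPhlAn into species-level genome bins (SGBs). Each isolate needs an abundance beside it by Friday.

The usual route is to take each isolate's nearest SGB by average nucleotide identity (ANI) and look it up. But MetaPhlAn's markers can send a whole bin's isolates to another SGB, even with the same database release. I might call a dominant organism rare because I read the wrong row.

So my FastANI hits against that release's centroids, above 94% ANI and 30% aligned fraction, are provisional. Reviewing only weak hits will not do, because strong ones can disagree too.

I will draw four genomes at random from every bin, an unvalidated number, and add all cutoff failures. Each gets its own ART simulation, with 125-base reads at tenfold coverage, followed by our exact stool profiling pipeline.

Where labels agree, they stay. A unanimous alternative replaces the label throughout that bin. A split means profiling all members and deciding individually. Failures take MetaPhlAn's assignment, or drop out if there is none.

I will keep both labels and join on the final printed identifier. Anything undetectable in its own reads gets "unknown" for abundance.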